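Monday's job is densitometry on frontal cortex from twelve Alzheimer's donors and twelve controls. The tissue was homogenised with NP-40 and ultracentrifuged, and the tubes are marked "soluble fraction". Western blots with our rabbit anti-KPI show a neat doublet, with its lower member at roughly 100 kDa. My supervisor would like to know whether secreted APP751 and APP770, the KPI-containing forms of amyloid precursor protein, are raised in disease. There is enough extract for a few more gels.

The doublet looks like secreted sAPPα above sAPPβ, but I cannot assume that. Anti-KPI can pick up a 100 kDa species recognised by neither fragment's end-specific antibody, possibly immature APP or APLP2. Summing both bands could create a disease effect or bury one. Only one antiserum and a few extracts underlie this warning, so I will test ours.

I will run a pool on a 7.5% gel, with rabbit anti-KPI and mouse anti-sAPPα in separate fluorescence channels and rabbit anti-sAPPβ in parallel lanes. I want the KPI band overlapping the upper sAPPα band. The lower sAPPα band is KPI-free APP695 and proves nothing. One tight, fixed-size box goes around that upper band, ending at the dip above 100 kDa, with background taken clear of both. The lower band gets its own column.

Then there is the word "soluble". NP-40 keeps full-length APP in the supernatant despite the spin, and it runs with the secreted forms. I will report normalised APP-KPI immunoreactivity, and claim increased secretion only if a cleavage-specific upper band also rises.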